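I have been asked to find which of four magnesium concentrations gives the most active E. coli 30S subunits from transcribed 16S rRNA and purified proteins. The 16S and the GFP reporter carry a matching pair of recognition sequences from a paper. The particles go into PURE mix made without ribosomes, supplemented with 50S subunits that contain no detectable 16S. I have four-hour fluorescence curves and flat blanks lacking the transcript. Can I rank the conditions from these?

These curves arise when a small subunit binds the reporter's Shine–Dalgarno (SD) sequence, joins a 50S and makes GFP. So I need to know which small subunits were in the tube.

If native 30S were present, they might read the supposedly orthogonal SD and pass for new assembly. Labs disagree on that leak, which runs from undetectable to about a tenth of normal expression, so I would measure it in our mix first. If it leaked, I could complement both the standard strong SD and the anti-SD, then check that native ribosomes ignored the new reporter.

But this mix was made without ribosomes, and the 50S stock brings no detectable 16S. The only small subunits are the ones we built, and the flat blanks agree. There is no reason to redesign the pair.

I will subtract each condition's blank, fit the slope over the same linear interval, and rank the four concentrations by mean slope. If the best two differ by less than the replicate scatter, I will report a tie.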